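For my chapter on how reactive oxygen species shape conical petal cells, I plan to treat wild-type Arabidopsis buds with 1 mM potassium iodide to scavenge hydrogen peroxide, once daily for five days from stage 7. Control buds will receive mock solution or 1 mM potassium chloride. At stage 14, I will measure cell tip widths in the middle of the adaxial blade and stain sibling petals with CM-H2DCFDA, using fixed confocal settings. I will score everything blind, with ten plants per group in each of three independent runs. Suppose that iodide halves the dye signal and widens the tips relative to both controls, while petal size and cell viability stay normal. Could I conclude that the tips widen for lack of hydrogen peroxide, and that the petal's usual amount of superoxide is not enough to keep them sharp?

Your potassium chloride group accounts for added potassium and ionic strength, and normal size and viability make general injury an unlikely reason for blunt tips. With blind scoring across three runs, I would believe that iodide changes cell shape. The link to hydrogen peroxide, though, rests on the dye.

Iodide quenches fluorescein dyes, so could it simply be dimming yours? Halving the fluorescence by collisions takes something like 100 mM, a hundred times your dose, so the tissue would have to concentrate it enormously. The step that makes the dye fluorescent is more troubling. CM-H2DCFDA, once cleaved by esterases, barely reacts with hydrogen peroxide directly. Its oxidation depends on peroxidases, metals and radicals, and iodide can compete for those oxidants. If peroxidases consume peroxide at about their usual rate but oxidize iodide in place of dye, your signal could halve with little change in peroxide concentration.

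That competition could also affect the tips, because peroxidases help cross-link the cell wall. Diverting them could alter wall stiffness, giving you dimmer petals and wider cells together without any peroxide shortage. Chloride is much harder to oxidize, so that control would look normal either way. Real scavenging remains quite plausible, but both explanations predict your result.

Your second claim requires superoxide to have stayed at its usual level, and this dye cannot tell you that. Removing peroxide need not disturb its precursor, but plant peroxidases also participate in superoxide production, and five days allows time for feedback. Which way would it move? The chemistry alone does not say, but limited experimental evidence from Arabidopsis petals indicates that repeated iodide dosing can raise the superoxide signal, and that excess reactive oxygen can blunt tips just as scavenging does. Your cells might therefore be widening from too much superoxide. That causal link is unproven, the reason for the rise is unknown, and labs working on other tissues have seen a fall, so you need to check your own material.

I would draw neither conclusion yet. Stain stage 14 sibling petals from all three groups with 40 µM dihydroethidium for 30 minutes and image the middle of the adaxial blade, fixing the gain on the iodide group because it may be brightest. Also confirm the drop in peroxide with a boronate probe, which does not depend on peroxidases.

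If peroxide falls while superoxide rises, report that iodide shifts the balance between them and that either change could account for the wider tips. If peroxide falls and superoxide holds steady, your interpretation gains support, although a separate effect of iodide on wall cross-linking would remain possible.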